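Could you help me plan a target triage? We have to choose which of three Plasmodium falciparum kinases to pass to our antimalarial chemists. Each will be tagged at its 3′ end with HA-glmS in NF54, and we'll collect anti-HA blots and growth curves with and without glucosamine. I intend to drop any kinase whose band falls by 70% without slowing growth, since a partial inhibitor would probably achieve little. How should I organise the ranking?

Rank on protein remaining relative to untagged NF54, or you could discard a good target. HA-glmS can lift expression before treatment: at pfut in 3D7 trophozoites, it more than doubles it. If one of your kinases started at 2.5 times normal, a 70% drop would leave 75% of normal, and healthy growth would tell you little. Whether your loci shift in NF54 is an open question, so measure each.

1. Culture NF54 beside the tagged clones, all with and without 5 mM glucosamine.
2. Sample at roughly 120 hours, confirming equivalent stages, as tagged lines may lag.
3. Blot with antibodies to the native kinases, using tubulin for loading. Anti-HA cannot detect the parental proteins. Where you lack an antibody, efficiency-corrected coding-region RT-qPCR gives an RNA proxy.
4. Divide each treated clone's value by that of untreated NF54.
5. Track growth through three cycles, verifying that NF54 tolerates the dose.

Apply your 70% cutoff to the loss relative to NF54. Keep any kinase that stays near parental abundance on the shortlist, and test it by conditional deletion.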